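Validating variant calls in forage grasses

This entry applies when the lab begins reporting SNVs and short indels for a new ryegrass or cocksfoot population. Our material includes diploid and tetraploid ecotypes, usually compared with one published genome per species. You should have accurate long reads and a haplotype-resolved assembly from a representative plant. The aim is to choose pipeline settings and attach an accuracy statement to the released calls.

1. Establish truth from the assembly. Align every haplotype with minimap2, choosing asm5 or, for very divergent material, asm20. Retain intervals that are one-to-one in all haplotypes, since comparisons elsewhere are ambiguous. In diploids, verify variants with read k-mers, where support above 99% is attainable.
2. Map reads with minimap2 first. Repeat-aware Winnowmap2 seems the natural choice and does equally well in humans, but expect poorer F1 in divergent plants. Run it alongside, because the ranking has a slim basis and step 1 may favor minimap2. Do not extend it to structural variants or self-alignment.
3. Use GATK HaplotypeCaller with the plant's actual ploidy, because diploid-trained callers can miss over half of a tetraploid's single-copy alleles. Require quality by depth of at least 2, or 5 for single-base indels.
4. Tabulate precision P, recall R and F1 = 2PR/(P+R) by aligner, depth and variant type. Score detection and genotyping separately, as a gap between them reveals dosage uncertainty.
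5. Examine false calls. Dispersed single-copy indels that grow with coverage suggest sequencing artifacts. Dense false SNVs despite good recall suggest reads from sequence absent in the reference. Give these priority, because they can cost more than polyploidy. Such reads reach maximum mapping quality on related repeats within retained intervals, so the usual filters miss them.
6. Confirm the cause by simulation, which makes read origins known. Generate about 10-fold and 30-fold coverage from the assembly. Run the pipeline before and after dropping reads with half or fewer of their bases from one-to-one intervals. Mismapping is confirmed when precision returns and the depth penalty vanishes. Record any recall sacrificed.
7. After confirmation, try tighter masks, a nearer reference or a pangenome containing related haplotypes. Revalidate each, since none is an established cure. Ecotypes well represented by the reference should need little attention.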